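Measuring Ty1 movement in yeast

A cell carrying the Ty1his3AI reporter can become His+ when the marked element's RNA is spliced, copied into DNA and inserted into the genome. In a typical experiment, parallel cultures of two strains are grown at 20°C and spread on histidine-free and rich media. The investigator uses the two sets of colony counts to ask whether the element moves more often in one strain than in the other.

Conventional fluctuation tests use saturated cultures, wrongly assuming here that His+ frequency preserves every past event. Early stationary cultures can give apparent rates roughly sixfold below mid-exponential ones, and the frequency falls with doublings during regrowth, even at 30°C.

Therefore, inoculate at about 5,000 cells/mL and harvest each strain while clearly exponential, for example at 10⁷ cells/mL. Match their doublings, calculated as log2(final viable density / initial viable density), and plate at once, without outgrowth. Because the effect may vary with background, check important comparisons at another density.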